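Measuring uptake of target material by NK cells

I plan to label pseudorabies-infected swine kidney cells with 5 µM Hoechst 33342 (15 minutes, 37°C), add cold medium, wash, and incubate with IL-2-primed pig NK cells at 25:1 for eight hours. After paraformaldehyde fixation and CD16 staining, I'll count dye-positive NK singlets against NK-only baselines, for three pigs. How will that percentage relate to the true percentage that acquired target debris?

I picture a Hoechst molecule entering a kidney cell. It crosses the membrane unaided and settles into the minor groove of DNA, binding tightly but reversibly. Cold medium slows its movement and washing removes what is outside, but nothing has anchored it. Once the cells return to 37°C, it can dissociate, rebind or leave by the way it came, and it has eight hours to do so. Infection and NK killing add leaky, dying cells, although even healthy targets will lose dye.

Now I take the NK cell's view. I am sitting among these targets with a nucleus full of empty binding sites. Any free Hoechst that reaches me enters and becomes brightly fluorescent on my DNA, without my swallowing anything or even touching a target. By fixation, I am a CD16-positive, dye-positive singlet, just like a neighbour that really took up debris.

Could the transfer be too small to matter? With 25 NK cells per target, the dye is spread thinly, and NK cells may pump some out. But if only a tenth were shared out, each would carry roughly 0.4% of a brightly stained target's signal, comparable to a small ingested nuclear fragment. The NK-only baseline never meets the dye, so it cannot subtract this. Conversely, debris without DNA would be missed, but I doubt that would offset staining available to every NK cell.

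I expect the percentage to overestimate true uptake, probably greatly, with much of the NK population shifting positive even if few cells acquired debris. I would switch to a covalent protein label such as CFSE or CellTrace Violet, quenched and washed, or a target-expressed fluorescent protein. I would also include NK cells exposed to filtered target supernatant or separated by a transwell to measure free-dye transfer, and confirm internal fragments by imaging.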